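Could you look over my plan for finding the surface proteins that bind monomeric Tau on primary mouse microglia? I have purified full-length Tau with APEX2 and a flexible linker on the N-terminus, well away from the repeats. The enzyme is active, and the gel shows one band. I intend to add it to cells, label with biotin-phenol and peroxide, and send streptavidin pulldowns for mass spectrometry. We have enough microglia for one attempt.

Before using those microglia, make Tau with APEX2 at the C-terminus. Your present arrangement can eliminate surface binding even though the repeats are untouched, probably because the enzyme covers an N-terminal membrane-binding region. You could get only background proteins, and the linker is no guarantee against that.

1. Purify the new fusion and free APEX2 to test beside your current protein.
2. Give neuroblastoma cells each protein at 50, 100, 200 and 400 nM in serum-free medium for 30 minutes at 4 °C.
3. Wash cold and immunoblot the retained protein alongside the inputs.
4. Subtract the free APEX2 signal at each concentration, and keep the fusion whose remainder climbs with dose. If neither climbs, check whether untagged Tau binds.
5. Label the microglia with the validated fusion, and look for enrichment over free enzyme.
6. Confirm hits by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and uptake after knockdown.

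I expect the C-terminal version to work better. That expectation rests on one cell line, and masking has not been shown directly, so let your pilot decide.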